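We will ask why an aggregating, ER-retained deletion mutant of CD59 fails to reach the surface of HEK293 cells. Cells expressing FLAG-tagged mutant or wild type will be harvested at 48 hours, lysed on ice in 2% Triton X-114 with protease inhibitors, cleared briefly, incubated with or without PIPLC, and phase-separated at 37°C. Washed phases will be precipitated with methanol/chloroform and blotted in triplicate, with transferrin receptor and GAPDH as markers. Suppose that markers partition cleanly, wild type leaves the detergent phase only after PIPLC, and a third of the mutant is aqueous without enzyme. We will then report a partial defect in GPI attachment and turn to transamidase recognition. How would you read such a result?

What would keep a molecule of this mutant in the aqueous phase? It might lack an anchor, but partitioning really reports whether a lipid is available to the detergent. This protein has been accumulating and aggregating in the ER for up to two days. Cold Triton X-114 is unlikely to take those assemblies apart, and a brief clearing spin will leave the smaller ones in the lysate. On warming, a molecule whose anchor is buried within a cluster, or whose cluster is coated with hydrophilic chaperones, could stay aqueous despite being fully anchored. It would then dissolve in SDS and look like any other band.

The controls do not exclude this. Transferrin receptor and GAPDH show that the phases separated, and wild type shows that PIPLC works and that a folded, anchored protein behaves properly. None of them is aggregated. Large aggregates could also sediment with the detergent droplet or be lost during clearing, so I would not trust one third as a measure of anything yet.

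Some alternatives worry me less. An endogenous phospholipase acting during the incubation should also release wild type, which stays in the detergent phase without enzyme. General transamidase saturation should affect wild type too, if expression is comparable. Methanol/chloroform precipitation should recover protein reasonably from both phases. A real attachment defect remains possible, but it would not readily explain why the other two thirds also fail to reach the surface.

I would read the result as altered partitioning, with a substantial risk that aggregation is mimicking anchor loss. Before turning to the transamidase, I would denature the aqueous fraction in SDS with reductant, dilute it into excess Triton X-114 and repartition with and without PIPLC, treating wild-type lysate identically. Recovery into the detergent phase would indicate a masked anchor, while persistent aqueous material would support missing anchors. I am fairly sure the present experiment cannot distinguish them.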